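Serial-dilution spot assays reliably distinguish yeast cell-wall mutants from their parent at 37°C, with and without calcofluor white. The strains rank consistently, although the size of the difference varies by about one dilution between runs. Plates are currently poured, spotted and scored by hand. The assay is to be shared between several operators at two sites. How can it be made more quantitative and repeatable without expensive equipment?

I would switch to threefold dilutions, photograph the plates at a fixed time, and measure each mutant against the parent on the same plate. A shift of one dilution is normal for scoring by eye, and finer steps with measured intensities will resolve differences much better.

Standardise the cells first. Give both sites matching frozen stocks, use streaks under a week old, and grow cultures to an OD600 of about 0.5 to 0.8. Adjust to 0.1, dilute in a 96-well plate, and spot 5 µl with a multichannel pipette over a printed grid, mixing just beforehand. Check OD against cell counts once per strain and site, since spectrophotometers differ and wall mutants often clump.

Plates are the other big variable. Pour a measured 25 ml from shared ingredient lots, and fix the drying time and plate age. Buffer the agar to about pH 6 with 50 mM MES, because calcofluor precipitates in acidic medium. Add fresh dye at about 55°C and keep the plates dark. Titrate once to find a concentration that only partly inhibits the mutants. Incubate unstacked beside a checked thermometer, as one degree matters at 37°C.

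Image at 48 hours with a flatbed scanner, or a mounted phone with fixed lighting and exposure. In Fiji, use a shared macro to measure background-subtracted intensity at one preselected dilution where the parent is not yet confluent. Divide mutant by parent, then divide that ratio by its equivalent on the dye-free plate to isolate calcofluor sensitivity. Run three independent cultures on different days, vary row positions, and analyse log ratios.

Before sharing the work, have everyone test the same coded strains, and use those results to set an acceptance range for a moderately sensitive reference mutant included on every plate. If small differences remain unresolved, count colonies with and without dye, which takes more plates but gives percentage survival that compares well between sites.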